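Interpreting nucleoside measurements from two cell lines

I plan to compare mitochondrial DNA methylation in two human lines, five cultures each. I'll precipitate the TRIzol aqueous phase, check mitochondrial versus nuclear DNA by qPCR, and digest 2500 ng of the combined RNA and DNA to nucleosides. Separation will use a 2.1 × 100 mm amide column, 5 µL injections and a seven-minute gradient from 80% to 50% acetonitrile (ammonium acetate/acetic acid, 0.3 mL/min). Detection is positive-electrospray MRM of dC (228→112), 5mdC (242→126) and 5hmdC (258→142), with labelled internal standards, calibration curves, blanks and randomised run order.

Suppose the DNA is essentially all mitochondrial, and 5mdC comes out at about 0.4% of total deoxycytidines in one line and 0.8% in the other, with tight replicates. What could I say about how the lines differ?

Your digest will be overwhelmingly RNA. Roughly, a cell holds 15 pg of RNA against 0.02 pg of mtDNA, so 2500 ng contains about 3 ng of mtDNA. That gives around 2 pmol of dC and 10–20 fmol of 5mdC. Injecting a tenth leaves 1–2 fmol, which is low but workable on a sensitive instrument calibrated down there.

Could a thousandfold excess of ribonucleosides interfere? Cytidine (244→112) and methylcytidine (258→126) share your fragments, but their precursors are 16 Da heavier. In-source fragmentation mainly removes the sugar, and the amide column retains them differently. Methylcytidine shares the nominal precursor of 5hmdC but not its fragment. Roughly 250 ng per injection could suppress ionisation, but your co-eluting labelled standards correct for that, making a false twofold difference unlikely.

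Nuclear DNA at roughly 4% methylation would need to contribute an extra tenth of the DNA mass in one line to create the gap. Essentially pure mtDNA excludes that, provided you convert qPCR copies to mass, since a haploid nuclear genome is about 190,000 times heavier.

You could say that the second line has about twice the global mtDNA methylation, averaging roughly 60 versus 30 methylcytosines per genome. The positions, cause and functional consequences remain open.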